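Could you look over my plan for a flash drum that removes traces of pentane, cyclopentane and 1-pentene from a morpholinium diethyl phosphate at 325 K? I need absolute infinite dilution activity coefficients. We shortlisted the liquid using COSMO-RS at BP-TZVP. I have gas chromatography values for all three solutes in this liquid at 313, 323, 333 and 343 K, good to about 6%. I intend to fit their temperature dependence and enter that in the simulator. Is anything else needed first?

Your plan is sound. The COSMO-RS level matters when a calculated γ∞ stands in for a missing measurement. For hydrocarbons in diethyl phosphates, the inexpensive BP-SVP-AM1 then tends to be nearest, though low, while BP-TZVP falls further short and BP-TZVPD-FINE puts alkanes roughly ten times too high. Experience varies between groups, so check that against your data if you ever predict another solute.

You, however, have measured every solute in the actual liquid on both sides of 325 K. No calculated value enters the drum design, so comparing levels would change nothing.

1. Confirm that the simulator counts the liquid as ion pairs, as the experimental values do.
2. Fit ln γ∞ = a + b/T for each solute.
3. Inspect the residuals, which should be consistent with your measurement uncertainty.
4. Evaluate each fit at 325 K and obtain the dilute, low-pressure equilibrium ratio from K = γ∞p_sat/P.
5. Repeat the flash with γ∞ raised and lowered by 6%.

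If the purity target holds across that range, go ahead and size the drum.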